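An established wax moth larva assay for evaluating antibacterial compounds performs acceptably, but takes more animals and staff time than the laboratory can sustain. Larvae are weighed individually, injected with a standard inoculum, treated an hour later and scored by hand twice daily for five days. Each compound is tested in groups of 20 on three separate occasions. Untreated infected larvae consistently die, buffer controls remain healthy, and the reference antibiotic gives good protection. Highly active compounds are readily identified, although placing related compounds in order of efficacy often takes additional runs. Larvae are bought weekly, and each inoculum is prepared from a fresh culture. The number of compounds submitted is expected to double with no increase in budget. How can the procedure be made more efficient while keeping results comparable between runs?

I would use two stages. Screen each compound once at one dose in ten larvae, and reserve three independent runs for those passing a preset threshold. Test compounds together so they share untreated, buffer and reference controls.

Replace individual weighing with sorting by size, spot checking against a band such as 250 to 350 mg. Use frozen, titered inoculum aliquots, validated against fresh cultures and plated each run. Reanalyze old data to see whether daily scoring for three days gives the same decisions.

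Rank related compounds side by side at doses giving partial protection, since complete survival hides differences. Analyze survival times with run as a blocking factor, relative to a partly protective reference dose, and reject runs whose controls miss preset limits. Before switching, confirm that a few known compounds rank as before.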